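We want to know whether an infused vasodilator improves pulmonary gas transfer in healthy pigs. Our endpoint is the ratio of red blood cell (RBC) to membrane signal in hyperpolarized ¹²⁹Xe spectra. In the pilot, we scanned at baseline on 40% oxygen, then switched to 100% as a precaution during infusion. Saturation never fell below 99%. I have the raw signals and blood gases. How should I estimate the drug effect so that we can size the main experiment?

Most people would lock the peak frequencies at baseline and compare amplitudes, since the blood was saturated throughout. That would bias your ratio. Unlike the human peak, the pig RBC peak moves down with oxygenation, apparently even beyond saturation. Your oxygen switch should bring it about 2 ppm closer to a stationary membrane peak. It may also raise the true ratio by around 20%, which you would credit to the drug.

Refit in the time domain with frequencies and widths free, using Lorentzian gas and RBC lines and a Voigt membrane line initialized from your averaged spectrum. Plot the RBC shift and the peak separation against arterial oxygen pressure.

Refitting cannot separate drug from oxygen in this pilot, so repeat it at one oxygen setting, with constant inflation and a blood gas before each scan. The oxygen response is only tentatively established, and the drug may itself change arterial oxygen pressure. Therefore, also calibrate without drug at several randomized levels, waiting about 20 minutes at each. Size the experiment from the effect remaining at matched pressure.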